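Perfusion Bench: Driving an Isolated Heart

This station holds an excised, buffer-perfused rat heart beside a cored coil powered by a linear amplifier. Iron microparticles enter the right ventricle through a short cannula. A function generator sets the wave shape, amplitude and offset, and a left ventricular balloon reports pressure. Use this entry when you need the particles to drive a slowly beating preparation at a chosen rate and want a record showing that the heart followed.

The field must be fully off for most of each cycle. Loose particles appear to excite the wall by striking it after a release. An offset or a short rest keeps them in place but can remove nearly all capture.

1. Zero the amplifier output using a current probe. A generator displaying zero can still leave current in the coil. Fit a low-coercivity core, since residual magnetism could also keep particles pinned.
2. Check the transitions. Each takes about inductance × current change / driver voltage, and roughly 20 ms is sufficient. A long decay uses up the rest period.
3. Load under a constant field, and maintain it for 30–60 seconds afterward so that the particles gather before pulsing begins. Start from the intact-rat recipe of 15 mg of roughly 8 µm iron at about 0.2 T and 42 T/m. Find the required current by mapping this coil.
4. Select a square output whose low level is zero and whose high level is twice the loading current. For 5 Hz, set 40 ms high and 160 ms low. Sinusoids and ramps pace poorly, and a large calculated force does not guarantee an impact.
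5. Slow the rate by adding rest, with pulses kept at 30–60 ms. At 2.5 Hz, for example, use 40 ms and 360 ms. A fixed duty setting would stretch the pulse.
6. Count balloon pressure beats synchronized to the coil, because pulsing contaminates electrical recordings.
7. If another waveform never captures, return to step 4 before adding iron. Success with the same load shows that the waveform was the problem.
8. If capture fades, leave the baseline at zero. Some washout accompanies release. Assess it with unwashed cryosections of hearts frozen before and after pacing, keeping a magnet in place.

These values are lightly tested starting points. Capture lasts only seconds in intact rats, so measure its duration on this rig. Anchored magnets may not require full release.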